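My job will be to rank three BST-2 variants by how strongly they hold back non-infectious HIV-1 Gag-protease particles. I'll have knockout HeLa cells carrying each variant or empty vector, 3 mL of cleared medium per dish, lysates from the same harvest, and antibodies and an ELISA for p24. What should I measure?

My reagents recognise a molecular feature wherever it occurs. Anything else bearing that feature gets counted, and can overwhelm a faint target. The S9.6 antibody similarly inflates DNA:RNA hybrid estimates by binding double-stranded RNA. For me the intruder would be soluble capsid, which probably ignores tethering. Strong variants could bunch together and look merely moderate.

Restricted samples may hold mostly non-pelletable p24, so medium ratios are probable lower bounds: 5–8-fold can hide 20–40-fold. Since other labs' results conflict, I'll test this for every variant. I'll reserve input, pellet equal volumes at 23,000 g for three hours, and assay both fractions to catch any lost pellet. Then I'll rank by pellet p24 relative to cellular Gag, confirming against a blot of serially diluted empty-vector pellet.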